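When does repeating a test fail to make it more reliable? Ask a gene editor who searches for guide molecules only beside the DNA motif that the Cas9 enzyme likes best. Usable guides can also lie beside a second, weakly recognised motif, and rerunning the search will never find them.

Or ask an analyst who accepts a deletion in a cell's genome only when the relevant sequence reads agree unanimously. Misaligned reads spoil that agreement for many real deletions, however often the program runs. Each rule demands something that certain true cases lack, so the same cases keep losing.

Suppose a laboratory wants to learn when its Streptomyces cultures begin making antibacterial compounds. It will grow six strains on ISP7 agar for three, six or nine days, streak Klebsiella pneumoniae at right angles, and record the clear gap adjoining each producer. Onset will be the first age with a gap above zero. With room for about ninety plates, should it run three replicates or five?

Before counting plates, look at what qualifies as an event. Only one shape of response does, and replication cannot recover shapes that a definition leaves out. The adjoining gap is this laboratory's favoured motif, and nearby growth its dissenting read.

As it happens, Klebsiella on this agar can grow close to an active Streptomyces while faltering farther away. The evidence is slim, and the explanations untested. Should it occur here, five replicates could agree on zero, and onset would be confidently dated too late or missed altogether.

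Because no gap need not mean no activity, start with three replicates, using 54 plates, and add three producer-free ISP7 controls for each age. Swab all streaks evenly at the standard turbidity of 0.5 McFarland, and check that controls grow uniformly. Read each streak to its end, letting variation among controls determine what counts as thinning. Use the spare capacity to repeat distant zones with fresh inoculum, and date onset from the first reproducible inhibition anywhere along the streak.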